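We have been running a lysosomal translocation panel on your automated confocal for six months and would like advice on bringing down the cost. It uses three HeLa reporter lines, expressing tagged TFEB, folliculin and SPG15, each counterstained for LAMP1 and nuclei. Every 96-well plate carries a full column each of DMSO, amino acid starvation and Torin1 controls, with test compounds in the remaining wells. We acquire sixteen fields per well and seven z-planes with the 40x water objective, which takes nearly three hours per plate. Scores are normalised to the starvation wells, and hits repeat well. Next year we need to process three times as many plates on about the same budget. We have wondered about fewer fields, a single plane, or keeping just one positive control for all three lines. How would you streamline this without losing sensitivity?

I would start with six fields and three z-planes at 40x, and keep both starvation and Torin1 in the panel. That cuts 112 images per channel per well to 18, which should bring a plate to around an hour, depending on autofocus and stage overhead.

The controls are not interchangeable. Torin1 drives TFEB into the nucleus and can increase its lysosomal pool, but does not reproduce the starvation Rag state that recruits folliculin. Within an hour it pushes SPG15 puncta below the DMSO baseline, possibly because it traps mTORC1 on lysosomes, whereas starvation releases it. If you keep only one, choose starvation, since it works across all three lines and anchors your scores.

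1. Test the reductions on existing images first. Reanalyse several plates per line with four, six and eight fields, and with one or three planes. Compare Z-prime and recovery of your weakest confirmed hits, as strong controls can hide lost sensitivity.
2. Set the field count by cell number. Around 200 to 300 usable cells per well is a reasonable starting target. If your software allows, stop acquisition once that count is reached.
3. Choose planes separately for each line. One plane at 20x is usually enough for nuclear TFEB, whereas dim lysosomal puncta are more likely to need 40x and three planes about 1 micron apart.
4. Trim the control wells. Keep eight DMSO and eight starvation wells, with four Torin1 wells on TFEB plates. Dropping Torin1 from the other two lines raises their capacity from 72 to 80 compounds. If you also score SPG15 decreases, keep four there as a loss control, after confirming the drop in your existing plates.
5. Run two or three plates per line with both protocols before switching. Reset hit thresholds, because fewer planes will change spot counts and intensities.

If weak hits slip through, use a looser threshold for the quick scan and reimage just the candidate wells with your full protocol.

Should plates and antibodies dominate your bill, moving to 384-well plates is the better saving, although you will need to revalidate the starvation washes, since residual medium blunts the response.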